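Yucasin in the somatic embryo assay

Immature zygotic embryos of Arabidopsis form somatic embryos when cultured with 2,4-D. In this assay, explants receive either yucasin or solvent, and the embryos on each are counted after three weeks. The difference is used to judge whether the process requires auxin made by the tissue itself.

1. Culture all explants on induction medium without yucasin for one day, because immediate exposure can kill every one.
2. Next, transfer them to yucasin or matched solvent, moving both groups to keep handling alike.
3. Score survival separately from yield. Dead explants mimic a complete block, even beside healthy controls.
4. If direct plating gave no embryos and survival is unknown, draw no conclusion and repeat from step 1.
5. To verify the risk locally, compare survival after immediate and delayed exposure, since the evidence comes from just one laboratory.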